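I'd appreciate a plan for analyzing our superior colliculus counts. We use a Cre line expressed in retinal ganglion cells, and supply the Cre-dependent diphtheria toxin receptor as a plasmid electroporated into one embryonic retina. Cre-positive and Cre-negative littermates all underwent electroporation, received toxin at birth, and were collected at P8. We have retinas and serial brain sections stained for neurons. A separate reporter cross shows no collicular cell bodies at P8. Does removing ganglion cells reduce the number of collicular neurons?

The natural first move is to compare collicular counts between genotypes and read a deficit as a consequence of the retinal lesion. For your experiment, that is right.

That reading becomes unsafe when the receptor is an inherited allele present in every cell. Neurons that look negative in an endpoint reporter may then have expressed enough receptor at dosing to die directly. Your receptor came from a plasmid placed in the retina, so collicular neurons have no receptor gene for Cre to activate. You can go ahead with the tissue you have.

1. Code the slides so that whoever counts them does not know the genotype, and set exclusion rules for damaged tissue beforehand.

2. Confirm the lesion by counting ganglion cells in each electroporated retina with a marker such as RBPMS. Electroporation is patchy, so record where the loss lies and how extensive it is.

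3. Outline the superficial layers of the opposite colliculus, which receives most of that eye's axons. Use the same landmarks in every animal.

4. Count neurons in systematically spaced sections with a random start, and estimate total numbers. Density alone can hide a loss if the tissue has shrunk.

5. Calculate 100 × ablated count / mean control count, using the electroporated, toxin-treated Cre-negative littermates as controls.

6. Compare the groups with one value per mouse, allowing for litter, and report the difference with its confidence interval. Plot collicular counts against ganglion cell loss as well.

If the colliculus has fewer neurons, you can report that as secondary to ganglion cell ablation. If you find no difference, give the size of the retinal lesion alongside the interval, because a small patch of ablation may have too little effect to detect across the whole structure.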